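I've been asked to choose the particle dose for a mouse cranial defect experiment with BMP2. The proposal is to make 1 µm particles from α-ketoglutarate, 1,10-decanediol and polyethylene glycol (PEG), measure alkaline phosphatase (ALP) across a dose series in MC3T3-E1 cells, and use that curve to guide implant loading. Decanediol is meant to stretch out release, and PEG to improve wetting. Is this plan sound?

The decanediol is what catches my eye. In these cells, plain decanediol particles can push ALP down, while 1,8-octanediol particles push it up. I can't count on PEG to rescue things, since decanediol-PEG particles can fail to raise ALP even when they are more hydrophilic than octanediol-PEG ones. I could end up optimizing the dose of something inactive.

Would extra washing do? It might if residues are responsible, but released diol or the particles themselves could be the cause instead.

Small octanediol-PEG particles do improve mouse cranial repair alongside BMP2, which is our intended use. Whether they give up any release duration isn't established, so I'll measure that.

If the team still wants decanediol, I need size-matched batches at 20, 60 and 120 µg/mL, with day 7 viability and ALP per cell. My controls would be untreated cells, PLGA particles and free diol matching complete hydrolysis. A promising result would still need mineralization and macrophage cytokine checks.

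I won't approve the plan as written. I'll build the dose series on octanediol-PEG.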